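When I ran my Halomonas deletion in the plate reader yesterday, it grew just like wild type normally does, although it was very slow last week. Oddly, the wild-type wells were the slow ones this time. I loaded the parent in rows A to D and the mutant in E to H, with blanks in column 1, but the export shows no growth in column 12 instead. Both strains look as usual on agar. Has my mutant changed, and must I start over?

Your mutant is almost certainly unchanged, and you needn't start over. The plate was very likely read rotated by 180 degrees. That puts your column 1 blanks in column 12 and swaps rows A to D with E to H, explaining both oddities at once.

1. Check that column 1 in the export shows growth. If you still have the plate, clear wells in its printed column 1 confirm that it was turned in the reader. If printed column 12 is clear, it was turned during loading, and the same correction applies.
2. Keep the original export and relabel a copy, reversing both rows and columns. A1 becomes H12, A12 becomes H1, B2 becomes G11, and so on.
3. Redo the blank subtraction using the true blanks, especially if the software automatically subtracted column 1.
4. Compare the corrected curves with last week's and record the correction in your notebook. The mutant should be the slow one again.

If the corrected layout still doesn't fit, check both strains by PCR across the deletion and repeat from fresh colonies.

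Next time, mark the A1 corner and match it to the reader's tray. Keep placing your blanks asymmetrically, since that is what made this run recoverable.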